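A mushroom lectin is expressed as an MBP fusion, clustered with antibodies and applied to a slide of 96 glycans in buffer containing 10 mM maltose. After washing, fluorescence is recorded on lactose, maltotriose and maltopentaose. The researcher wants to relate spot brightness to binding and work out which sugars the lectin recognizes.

Brightness reflects binding through both the lectin and maltose-binding protein (MBP). A competitor at concentration C leaves 1/(1 + C/Kd) of MBP sites free, weakening apparent affinity by 1 + C/Kd.

At 10 mM, maltose (Kd ≈ 1 µM) gives 10,000-fold weakening. Printed maltodextrins can withstand this through tighter binding and probably avidity. Maltotriose (Kd ≈ 0.16 µM) gives roughly 60,000-fold.

Therefore, bind in 10 mM maltotriose and maintain competition with 1 mM in every wash. The equation cannot guarantee blank spots, so verify with MBP alone. Genuine α-glucan recognition may also be inhibited.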